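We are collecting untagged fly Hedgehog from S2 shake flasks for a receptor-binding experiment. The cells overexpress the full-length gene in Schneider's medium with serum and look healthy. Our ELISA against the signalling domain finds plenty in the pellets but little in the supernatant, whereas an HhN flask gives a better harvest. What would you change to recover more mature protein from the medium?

An ELISA like yours can also detect precursor, which stays inside cells until it cleaves using cholesterol. Insect cells make no sterols, and serum may be insufficient, so stripping membranes could miss the problem.

Add water-dispersible cholesterol at 1× for five days beforehand and throughout expression. Compare flasks with and without it, including HhN, whose harvest should not improve. Look for more Hedgehog in the medium and a blot shift from about 45 to 20 kDa. Check this before scaling up, because the evidence comes from luciferase fusions.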